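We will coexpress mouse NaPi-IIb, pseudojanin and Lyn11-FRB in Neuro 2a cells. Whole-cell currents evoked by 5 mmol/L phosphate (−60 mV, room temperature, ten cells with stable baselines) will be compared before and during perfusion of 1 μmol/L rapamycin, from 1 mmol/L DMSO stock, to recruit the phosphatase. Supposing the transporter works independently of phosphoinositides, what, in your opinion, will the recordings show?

The straightforward expectation is that rapamycin will leave the current unchanged. NaPi-IIb carries net positive charge inward with phosphate, so 5 mmol/L phosphate should evoke an inward current at −60 mV. Rapamycin will recruit pseudojanin to Lyn11-FRB and deplete plasma membrane PI4P and PI(4,5)P2 within roughly a minute or two, which a transporter independent of these lipids will not register.

Could the solvent reduce the current and imitate lipid dependence? DMSO arrives only with the rapamycin, so any effect would enter the comparison. However, a thousandfold dilution gives 0.1%, or about 14 mmol/L, a routine level in patch clamping that adds only around 5% to osmolarity. Appreciable membrane disturbance generally takes percent-level concentrations, so a few minutes at this dose is unlikely to inhibit transport noticeably.

The straightforward expectation therefore holds. The ten cells should show phosphate-evoked inward currents of essentially the same amplitude before and during rapamycin, with a during-to-before ratio near one and only ordinary recording scatter.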